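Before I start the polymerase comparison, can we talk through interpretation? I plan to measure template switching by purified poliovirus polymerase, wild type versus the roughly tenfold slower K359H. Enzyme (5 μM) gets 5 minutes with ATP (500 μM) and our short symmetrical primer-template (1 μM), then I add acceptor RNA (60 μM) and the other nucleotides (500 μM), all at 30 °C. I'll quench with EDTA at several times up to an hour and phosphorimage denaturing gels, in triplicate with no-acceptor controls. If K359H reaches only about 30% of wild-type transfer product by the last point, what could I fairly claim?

Transfer product accumulates after the polymerase assembles on the primer-template, extends to the end of the donor, engages the acceptor and continues synthesis. A lower yield could arise at any of these steps, so the question is whether something other than transfer is likely to account for a roughly threefold gap.

The obvious candidate is slow catalysis. However, wild-type poliovirus polymerase adds tens of nucleotides per second at saturating nucleotide concentrations, so even a tenfold slower enzyme should cross a short template in seconds. Ordinary elongation would have to take many minutes to explain the deficit at an hour. The mutation might slow the first addition on the acceptor, but that is part of the transfer process being measured.

A second possibility is that K359H forms fewer productive complexes during the five-minute preincubation. Assembly on this kind of substrate is slow relative to nucleotide addition, so slower chemistry need not reduce it proportionally, and the enzyme is in excess. To explain the whole result, the mutant would have to extend only about a third as much primer. That would be evident on the same gels, and expressing transfer product as a fraction of all extended primer largely corrects for it.

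Provided donor extension is comparable and the product depends on acceptor, the fair claim is that K359H is impaired in template switching in this assay, giving about 30% of the wild-type yield at one hour. The time courses will refine that statement: a mutant curve that is still rising indicates slower transfer, whereas a lower plateau indicates that fewer complexes ultimately transfer. The endpoint ratio is not itself a ratio of rate constants, and it does not establish that slow elongation causes the defect or that recombination in infected cells falls by the same amount.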